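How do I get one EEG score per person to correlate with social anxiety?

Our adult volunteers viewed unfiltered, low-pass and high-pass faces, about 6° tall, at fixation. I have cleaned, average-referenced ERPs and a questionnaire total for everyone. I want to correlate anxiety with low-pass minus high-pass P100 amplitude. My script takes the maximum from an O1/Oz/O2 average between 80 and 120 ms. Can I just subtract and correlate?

**Best answer:** Check what you are subtracting first. Small, central high-pass faces can drive all three of those electrodes negative during the P100 window. Your script might then return a boundary value or a rebound, and the anxiety correlation would partly reflect a different component. An all-condition average can look fine because the other two responses outweigh the negative one.

Rebuild the score from PO7 and PO8 for every face type:

1. Plot separate condition grand averages at those sites and your original three, with scalp maps near 100 ms. Keep only sites that peak positively in all conditions. The reversal is not found consistently across labs, so this check matters.
2. Set one window, initially 60 to 140 ms, and lengthen it if any peak crowds the end. High-pass peaks may be earlier or later, smaller or larger.
3. Take the highest local maximum for each person, condition and electrode. Confirm that it precedes the N170, and flag missing peaks.

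Then subtract within each hemisphere and correlate. Settle sites and window before looking at anxiety scores.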